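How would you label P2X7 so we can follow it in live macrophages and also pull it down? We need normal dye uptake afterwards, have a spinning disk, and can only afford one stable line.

I'd fuse monomeric EGFP to the C terminus of P2X7 through a flexible linker of 10 to 15 residues. It suits the spinning disk, and GFP nanobody beads give clean pull-downs, so one tag does both jobs. C-terminal GFP fusions are known to form functional receptors, though the tail matters for dye uptake, so keep it intact and test yours first.

Before making the line, transiently express tagged and untagged receptors in HEK293 cells. Compare uptake rates across 0.1 to 3 mM ATP at 37 °C in low-divalent saline, with 10 µM A-740003 as a specificity control. Use about 20 µM ethidium, because YO-PRO-1 overlaps with GFP. Check your cDNA too, since common human variants and the C57BL/6 P451L allele can reduce uptake.

Then use lentivirus with a moderate promoter such as PGK or UbC, and sort a pool of dim to medium cells, as overexpression fills the ER and can be toxic. Use P2X7-null macrophages if you already have them. Otherwise, native subunits will mix with yours and can mask a defective fusion, which makes the HEK test especially important. Confirm dye uptake in the finished pool against wild-type macrophages.

Start imaging with low 488 nm power and 100 to 200 ms exposures, and expect some intracellular signal. For pull-downs, lyse about ten million cells in 1% dodecyl maltoside with protease inhibitors, and bind to 25 µl of bead slurry for an hour at 4 °C, with parental cells as a control. Blot for GFP to confirm an intact fusion near 100 kDa.

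HaloTag in the same position is better if you need pulse-chase labelling or want to follow receptors into acidic compartments, where GFP dims, but you'll keep paying for ligand. If the fusion impairs uptake, fall back on untagged P2X7 and a non-modulating extracellular antibody or nanobody for both jobs, with Fc block for whole antibodies.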